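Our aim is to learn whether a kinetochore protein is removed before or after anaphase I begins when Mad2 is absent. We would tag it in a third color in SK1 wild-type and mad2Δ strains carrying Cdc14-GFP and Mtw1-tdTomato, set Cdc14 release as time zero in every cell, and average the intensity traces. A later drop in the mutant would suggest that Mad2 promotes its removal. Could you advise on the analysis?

In SK1 meiosis I, Cdc14 release often precedes kinetochore splitting in mad2Δ, whereas it follows splitting in wild type. Your time zero would therefore mean different stages in the two strains. A protein removed exactly at anaphase onset in both could appear to linger in the mutant, giving you the result you are looking for through alignment alone.

Put your tagged protein into sister strains carrying Rec8-GFP and Mtw1-tdTomato. Bulk Rec8 loss occurs at anaphase I onset in mad2Δ. Confirm in both genotypes that it comes after splitting and accompanies poleward kinetochore movement, then calculate removal time minus Rec8 loss time for each cell.

Use the Cdc14 strains to plot release time minus splitting time, with negative values showing how often the order flips. Measure reclustering to splitting separately too, because mad2Δ is delayed there, and aligning on prophase exit would carry that delay into your traces. Include mad3Δ to show the effect of checkpoint loss alone.

Claim a removal defect only if it persists with the traces aligned on Rec8 loss.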